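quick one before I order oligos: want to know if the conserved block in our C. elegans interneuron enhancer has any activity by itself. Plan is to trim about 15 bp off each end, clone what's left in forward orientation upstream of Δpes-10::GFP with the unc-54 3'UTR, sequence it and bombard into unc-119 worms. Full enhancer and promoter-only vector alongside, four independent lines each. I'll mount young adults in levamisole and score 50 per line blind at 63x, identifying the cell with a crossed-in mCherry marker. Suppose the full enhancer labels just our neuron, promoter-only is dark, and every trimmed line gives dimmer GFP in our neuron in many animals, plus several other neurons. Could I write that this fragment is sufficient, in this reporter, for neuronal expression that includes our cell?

What would have to happen for that sentence to be false with those worms under the microscope? Something other than the fragment would have to supply the activity, or we would have to be looking at the wrong cell.

The minimal pes-10 promoter responds to nearby enhancers, and bombardment can integrate a construct beside one. But four independent lines are very unlikely to land beside elements that all drive our neuron, especially when the promoter-only lines are dark. Those dark lines also argue against the backbone, the unc-119 rescue sequence or the unc-54 3'UTR producing the pattern alone. Mistaken identity is unlikely with the mCherry marker, and bleed-through or autofluorescence should appear in the marked promoter-only animals too. Because the marker is crossed in, its regulatory sequences are not assembled into the same transgene.

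The one thing neither comparison contains is the new sequence at the trimmed junctions, which could create a binding site shared by every line. That is possible, but an accidental site would be an unlikely way to recover the very neuron that the parent enhancer labels, among only a handful of others. Retained activity is much the simpler explanation. A junction effect would matter more if we claimed that the extra neurons revealed a lost repressor site, and our sentence offers no such mechanism.

Do the dimmer signal and wider pattern undermine the wording? They would undermine a claim that the block reproduces the full enhancer's strength or specificity. We are claiming only that it drives neuronal expression that includes our cell, and expression in many animals from every line supports that. Testing one orientation with one minimal promoter is likewise covered by the words "in this reporter".

We can order the oligos and go ahead as planned. Given those results, the risk that an artefact explains the expression looks low, and we can be fairly confident in writing the sentence as it stands.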